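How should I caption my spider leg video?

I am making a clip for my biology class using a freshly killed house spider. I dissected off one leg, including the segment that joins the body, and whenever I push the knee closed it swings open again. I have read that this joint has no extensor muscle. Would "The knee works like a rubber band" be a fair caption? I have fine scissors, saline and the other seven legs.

You can't tell yet, because it might work more like a water balloon. Taking the leg off stops the body from pumping fluid into it, but does not guarantee that the fluid already there can get out. If the basal segment, called the coxa, has a tight opening, closing the knee can raise the pressure enough to reopen it.

Put a fresh leg in saline, look at that opening, and film a bend. Clip off the coxa and bend it equally far. If it suddenly becomes sluggish, suspect trapped fluid. Most importantly, go on to cut through the middle of the segment above the knee and the one below, without crimping the ends shut. Your caption is reasonable only if that little piece still pops open. In that case, nick the soft membrane underneath, avoiding the hinge on top, and see whether the movement disappears.

Until then, use "This leg straightens without pressure from the body." The idea comes from a small amount of work on millipedes and centipedes, so repeat it on your spare legs. Rough cuts can ruin a joint, and live spiders also use body pressure.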